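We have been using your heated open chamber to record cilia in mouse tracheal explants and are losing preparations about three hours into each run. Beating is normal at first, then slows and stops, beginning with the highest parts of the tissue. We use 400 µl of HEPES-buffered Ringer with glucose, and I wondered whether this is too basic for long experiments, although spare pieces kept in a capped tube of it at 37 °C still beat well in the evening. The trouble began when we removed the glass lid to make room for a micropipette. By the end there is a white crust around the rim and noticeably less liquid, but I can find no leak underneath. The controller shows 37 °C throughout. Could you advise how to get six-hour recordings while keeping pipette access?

Your preparations are almost certainly drying out. Without the lid, evaporation concentrates the salts and exposes the highest tissue first, which also explains the crust. The healthy spare pieces show that your Ringer is adequate, and fresh mouse trachea needs little more than sodium chloride, potassium and glucose to keep beating for six hours.

1. Cover the Ringer completely with embryo-tested light mineral oil, prewarmed to 37 °C. Keep the tissue well below the interface, using more Ringer if it fits, and lower the pipette through the oil with slight positive pressure to keep the tip clean.
2. If you use a dipping objective or lipophilic drugs, choose a partial lid instead. Two coverslips with a narrow gap for the pipette work well, especially with damp tissue placed around the chamber.
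3. If you need solution changes, or still lose volume, perfuse with prewarmed Ringer at about 0.5 to 1 ml per minute, setting the outlet high enough to keep the explant submerged.

As a stopgap, replace the lost volume with small additions of warm distilled water every 15 to 20 minutes, away from the tissue. Topping up with Ringer lets salt accumulate.

Before using another explant, rinse off the crust and run six hours with buffer alone, aiming for less than about 5% change in volume or osmolality. Check the temperature at the tissue position too, because an open bath can run cooler than the controller reads. Beat frequency may drift upward over six hours even in a stable bath, so include time-matched untreated controls.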